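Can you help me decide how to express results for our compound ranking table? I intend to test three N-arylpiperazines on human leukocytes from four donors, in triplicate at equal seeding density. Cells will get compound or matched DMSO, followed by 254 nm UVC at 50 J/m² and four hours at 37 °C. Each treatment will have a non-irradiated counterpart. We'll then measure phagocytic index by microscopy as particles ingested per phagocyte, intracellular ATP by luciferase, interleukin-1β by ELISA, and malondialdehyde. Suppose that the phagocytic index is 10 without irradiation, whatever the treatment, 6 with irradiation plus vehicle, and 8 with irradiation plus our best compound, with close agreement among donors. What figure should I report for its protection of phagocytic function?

Report 50% protection, defined as the share of the UVC-induced loss in phagocytic index that the compound prevents. Irradiation lowers the index from 10 to 6, and the compound preserves two of those four units, so the calculation is 100 × (8 − 6)/(10 − 6).

This scale suits a ranking because vehicle scores 0% and complete protection scores 100%. Your non-irradiated counterparts all give 10, so the compound isn't simply stimulating uptake, and the matched DMSO accounts for the solvent.

Could the fall just reflect cells killed by the UVC? That dose can start apoptosis, but extensive lysis generally takes longer than four hours. Your index is also calculated per phagocyte, so having fewer cells on the slide would not in itself lower it. Some of the cells you score may be taking up less because they are in early apoptosis, but that is part of the injury you are asking the compounds to prevent. Every irradiated group gets the same dose, and a compound that keeps more cells working has protected phagocytic function, so the figure stands without specifying a mechanism.

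Average the triplicates, calculate protection separately for each donor, and give the mean and standard deviation with n = 4. Put the underlying indices alongside it, so that the entry reads "50% protection against UVC-induced loss of phagocytosis at four hours (non-irradiated 10, UVC plus vehicle 6, UVC plus compound 8)."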